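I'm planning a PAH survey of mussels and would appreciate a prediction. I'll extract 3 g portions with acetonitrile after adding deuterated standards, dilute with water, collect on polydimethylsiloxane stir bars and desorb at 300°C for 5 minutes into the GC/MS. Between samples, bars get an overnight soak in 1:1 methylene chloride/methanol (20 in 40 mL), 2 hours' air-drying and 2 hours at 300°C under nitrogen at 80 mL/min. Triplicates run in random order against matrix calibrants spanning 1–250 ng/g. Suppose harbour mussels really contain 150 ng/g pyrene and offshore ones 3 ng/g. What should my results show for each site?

Polydimethylsiloxane takes up PAHs by reversible partitioning. Diluting the acetonitrile with water drives pyrene into the coating, and heating under gas flow drives it out again. The deuterated standards follow the native compounds through both steps, so measuring their ratio against matrix calibrants corrects for incomplete recovery and differences between bars.

With reused bars and a fiftyfold difference between sites, it is natural to ask whether pyrene from a harbour sample could turn up in an offshore one. To raise 3 ng/g by even 10%, a bar would have to deliver about 0.2% of its previous harbour load into the next run. The analytical desorption itself removes most of the pyrene, leaving perhaps a few percent at worst. The overnight soak then swells the coating and extracts the residue into roughly 2 mL of solvent per bar, against a coating volume of only tens of microlitres. Even with the bars sharing a bath, that should cut the residue by roughly another tenfold or more. Finally, the bake runs at the desorption temperature for 24 times as long as the desorption, with nitrogen sweeping the vapour away. Any pyrene able to leave in a five-minute run will have gone during those two hours, so carryover will be far too small to affect your result.

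You should find about 150 ng/g pyrene in the harbour mussels and about 3 ng/g offshore, a roughly fiftyfold difference. Both lie within your calibration range. As a rough estimate, triplicates should agree within 10–20%, with the greater relative scatter offshore because those samples sit nearer your lowest calibrant. An offshore portion should read the same whichever sample its bar handled last.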